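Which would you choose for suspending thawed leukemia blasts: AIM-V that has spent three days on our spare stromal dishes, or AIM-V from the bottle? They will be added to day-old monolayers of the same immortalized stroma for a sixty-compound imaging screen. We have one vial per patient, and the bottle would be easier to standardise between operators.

The choice concerns how newcomers reach a cell layer on which the whole readout rests. Even a healthy layer can come loose at that point, and crowded nuclei then become uncountable. Blasts in fresh serum-free medium can have this effect on stroma, though the mechanism is unknown. You could spend a patient's only vial on meaningless dose curves. A clean pilot wouldn't protect you, because even aliquots from one patient differ.

Take the medium from the dishes. It reduces detachment, by an uncertain margin, and drug responses appear unchanged. Standardise it by rinsing the dishes at about 70% confluence and conditioning for three days. Centrifuge on thawing day, suspend the blasts immediately in undiluted supernatant, and add it gently to the medium already in the wells, to make one third of the final volume.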